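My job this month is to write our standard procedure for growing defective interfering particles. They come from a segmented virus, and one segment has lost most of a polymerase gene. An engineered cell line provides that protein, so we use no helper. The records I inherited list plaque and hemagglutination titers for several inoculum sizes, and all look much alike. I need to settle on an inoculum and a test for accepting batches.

The smallest inoculum looks economical, but what makes these particles keep the defective segment? Nothing does, since the cells cover its job. Particles without it should register in both titrations while offering no interference. With sparse seeding they usually enter cells alone and probably multiply, whereas co-infection would restore the segment. A normal-looking batch could be over ten times weaker.

I will try tenfold multiplicity steps from 0.1 to 0.0001, harvesting each at its plaque peak. Using replicated RT-qPCR on released particles, I will divide deletion-junction copies by the mean copies of two essential segments. A falling ratio with agreeing references suggests segment loss. I will also check every segment for new deletions by RT-PCR.

The deciding test will be suppression of a challenge at multiplicity 0.01 in non-complementing cells, with plaques read on those cells, since a heavy challenge hides differences. RNA content and titer will support that choice. The evidence for starting near 0.01 is narrow, so I will trust my own screen and repeat it whenever seed or scale changes.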